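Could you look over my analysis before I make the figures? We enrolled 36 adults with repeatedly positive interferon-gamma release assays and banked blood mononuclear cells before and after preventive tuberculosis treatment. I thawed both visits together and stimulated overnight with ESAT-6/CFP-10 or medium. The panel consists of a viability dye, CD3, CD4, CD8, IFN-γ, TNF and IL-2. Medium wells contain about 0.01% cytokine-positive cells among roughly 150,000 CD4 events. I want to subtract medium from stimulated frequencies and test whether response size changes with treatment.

Go ahead with background subtraction and a paired comparison. Subtraction can mislead when a marker with high non-specific background, such as CD154 after overnight culture, is used alone to decide who is sensitised. Your signal comes entirely from cytokines with very little background, and you are measuring its size in people whose status is already established.

1. Apply consistent gates for live, single CD3-positive CD4 cells at both visits. Count cells making any of the three cytokines with one combined gate, since adding the separate percentages would count some cells more than once.
2. For every well, divide that count by the CD4 total and multiply by 100. Keep the raw medium values in your results table so readers can see them.
3. Subtract each sample's own medium percentage from its stimulated percentage. Your background amounts to about 15 events per well. With no true response, the 95% counting error on the difference would be only about ±0.007 percentage points.
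4. Retain every participant with two technically sound samples, including those with tiny or slightly negative net values. A response that fades is part of what you are trying to measure.
5. Calculate each person's net value after treatment minus their net value before it. Use a Wilcoxon signed-rank test if those changes are reasonably symmetric, or a sign test if they are not.
6. Draw the paired values as connected points, and report the median change with a confidence interval. Without an untreated group, describe it as change over the treatment period, because time alone could contribute.

Nothing further needs staining for this question. If you later add CD154 to classify new donors, the evidence on its specificity is sparse and differs among labs, so check it then in local people with known positive and negative release assays.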